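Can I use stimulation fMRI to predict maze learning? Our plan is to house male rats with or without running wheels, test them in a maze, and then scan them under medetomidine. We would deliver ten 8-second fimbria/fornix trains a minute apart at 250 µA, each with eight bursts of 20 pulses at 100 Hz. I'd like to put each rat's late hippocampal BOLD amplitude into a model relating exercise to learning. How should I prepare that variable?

Best answer: Identical stimulation produces two kinds of session in male rats under your conditions. In about half, the first hippocampal response remains high long after the train, and in the others it ends quickly. The first kind also has larger late responses, even with baseline correction. Because a rat can switch kinds, your predictor partly reflects which one you caught that day. An uneven mix between housing groups could then enter your model as an exercise effect.

Start by extracting the dorsal hippocampus on the stimulated side from every scan. Normalize each trace to its initial baseline and overlay them. With housing and maze scores hidden, label each by whether it returns to baseline before train two.

Next, compute 100 × (signal / baseline − 1) for each train, with the 12 seconds before it as baseline, and average trains five through ten within the session.

If only one kind turns up, use all sessions together. If both do, report their numbers per housing group and compare their late amplitudes in the sedentary controls, separately for any region you model. Pool where they are very close. Where they differ, or there are too few to say, start by trying the exercise comparison and your model within one kind. This is doable, without any demonstrated gain in accuracy. It can cost around half your data and introduces a risk of bias if running changes which kind occurs, so report the pooled fit as well.

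Follow-up comment: Does anyone know why the same stimulus would do two different things?

Reply: Partly. With perforant pathway stimulation, the long response reflects afterdischarges, meaning neurons keep firing after the stimulus stops. They are the probable cause with your pathway too. Whether they enlarge the later responses, or a more strongly driven preparation produces both effects, is unsettled. The sorting relies only on the traces, so label every scan before you fit the model.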